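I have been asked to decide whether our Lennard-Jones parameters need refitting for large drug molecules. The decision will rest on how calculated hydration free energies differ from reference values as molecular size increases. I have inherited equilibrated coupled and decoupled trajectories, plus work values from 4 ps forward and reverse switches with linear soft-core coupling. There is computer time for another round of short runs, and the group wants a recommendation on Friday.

The usual approach would be to analyze the existing work and plot residuals against size, but switching error can grow with size too. Water gets caught inside a large solute as it appears and leaves late and irreversibly. I could end up fitting parameters to a sampling artifact.

I need better switches first. I will keep both soft-core terms and add enveloping distribution sampling, with A decoupled, B coupled and β = 1/kT:

U = −(sβ)⁻¹ ln[(1−λ)exp(−sβU_A) + λexp(−sβ(U_B−E(λ)))].

First, for each molecule, I will extract the mean μ and standard deviation σ of ΔU = U_B − U_A from both trajectories. The energy definitions must match the switches, and singular overlaps must not dominate.

Next come the decisive choices: E(λ) = (1−λ)μ_A + λμ_B and s = αkT/(|μ_A−μ_B| + 2σ_A + 2σ_B), initially with α = −10. The negative sign pulls ΔU toward the moving offset. A configuration that still holds water feels more of B's forces and clears its cavity sooner. Positive s would weaken those forces just when I need them.

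Then I will ramp λ linearly both ways, counting the offset's change in the work. I will tune α in pilots against linear coupling, using (⟨W_forward⟩ + ⟨W_backward⟩)/2. That check matters because support for the method comes from a single force field. The forward and reverse traces of ΔU and closest water distance should also draw together.

Wherever forward and negated reverse work hardly overlap, I will extend the switches to 10 ps or beyond. Finally, I will apply the Bennett acceptance ratio and add E(1) to each A-to-B result.

With sensible soft-core settings, I expect accuracy to improve by only a couple of kJ/mol, but that could change the decision. I will consider refitting only if a size trend survives in converged estimates.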